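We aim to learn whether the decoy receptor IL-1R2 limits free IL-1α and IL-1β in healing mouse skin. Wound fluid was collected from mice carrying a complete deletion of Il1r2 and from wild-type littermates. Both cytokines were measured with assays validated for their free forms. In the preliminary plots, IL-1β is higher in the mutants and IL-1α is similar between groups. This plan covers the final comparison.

The standard analysis compares free levels between groups, which can mislead when an antibody releases one ligand and leaves another on the receptor. These mutants have no receptor on which either cytokine could remain, so the standard analysis applies without a displacement assay. We will estimate each genotype difference and its confidence interval, treating the mouse as the unit. Higher IL-1β will support a role for IL-1R2 in limiting it. A narrow interval around zero for IL-1α will indicate little net effect on its free level under these conditions.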